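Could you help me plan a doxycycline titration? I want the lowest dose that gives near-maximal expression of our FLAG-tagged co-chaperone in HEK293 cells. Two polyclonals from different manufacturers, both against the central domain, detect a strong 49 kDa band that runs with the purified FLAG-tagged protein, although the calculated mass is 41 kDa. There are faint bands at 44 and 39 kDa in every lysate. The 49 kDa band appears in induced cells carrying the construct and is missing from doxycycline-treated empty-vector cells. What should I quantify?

Use the 49 kDa band. A blot like yours calls for caution when someone is locating an endogenous protein. There, polyclonals against one domain may agree on a prominent cross-reacting species, and a tagged reference may run misleadingly high, drawing attention from a weaker genuine band underneath.

Your band depends on the construct. A cross-reacting host protein would be expected in the treated empty-vector cells too. You are also measuring the tagged product, so a reference with the same tag is appropriate, and any slowing affects both alike. You can choose a dose without identifying the faint bands.

Set up an ordinary titration:

1. Seed wells at equal density and apply a dilution series of doxycycline, including zero, for a fixed time.
2. Load equal protein and probe with whichever polyclonal gives the cleaner background.
3. Check that the brightest lane is within the linear range, since saturation would create a false plateau.
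4. Plot the loading-corrected 49 kDa signal against dose, repeat with fresh cultures, and take the lowest dose near the plateau.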